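A hasty reader who finds myelin transcripts in bead-purified astrocytes will decide that astrocytes make them. But when the ACSA-2 antibody is used on juvenile mouse forebrain, many myelin-lineage cells come along, probably because some carry the same antigen. Their RNA is then entered under the wrong name.

Brown fat offers a similar trap. In cold-exposed mice, the macrophage marker F4/80 also labels an expanding population of dendritic cells. These probably account for most of the division seen among marked cells, so macrophages appear to proliferate more than they do.

In each case, everything bearing a marker is treated as one cell type, which inherits the behavior of the rest. Keep that in mind as we turn to your plan.

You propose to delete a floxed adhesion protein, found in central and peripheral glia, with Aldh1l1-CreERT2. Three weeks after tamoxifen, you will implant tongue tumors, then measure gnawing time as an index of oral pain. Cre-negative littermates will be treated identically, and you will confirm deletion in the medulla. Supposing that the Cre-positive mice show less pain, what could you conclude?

Your driver does the selecting, as the beads and the stain did, and staining the medulla confirms only that the intended cells are among those selected. If glia beside the tumor also lose the protein, you could credit astrocytes with pain relief that began in the tongue. Unlike cells in a suspension, these glia cannot be sorted out afterwards, so the separation has to be built into the experiment.

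Aldh1l1 is in fact present in S100-positive Schwann cells of tumor-bearing tongue, and this line can lower a floxed protein in tongue nerves. Expect yours to fall there. Outline the nerves with an independent marker, and compare glial staining between genotypes, using one average per mouse. You could conclude that deletion in Aldh1l1-expressing cells reduces pain. To choose among astrocytes, ganglionic glia and Schwann cells, you will need a second driver or a local manipulation.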